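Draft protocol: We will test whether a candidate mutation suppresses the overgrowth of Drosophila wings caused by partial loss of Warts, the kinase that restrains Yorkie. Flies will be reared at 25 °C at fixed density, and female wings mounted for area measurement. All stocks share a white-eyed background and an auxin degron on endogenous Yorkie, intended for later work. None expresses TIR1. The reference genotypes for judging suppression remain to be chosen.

Comments: The stocks share an engineered version of a protein directly controlled by the gene under study. Engineering can lower a protein's abundance, and the consequences depend on what else is wrong with the animal. A supply sufficient for normal development may be too small to sustain a mutant phenotype.

Overgrowth in warts mutants depends on Yorkie. If the tag reduces Yorkie, wings may be closer to normal before the candidate is introduced, and the candidate could receive credit for a rescue it cannot produce alone.

Whether this fusion does so is unknown. The reason to check is that an uninduced degron can lower a protein some tenfold, with no TIR1 present, and strongly suppress a mutant while barely altering wild type. Putting it in all stocks does not even out the effect. Choose the references as follows.

1. Compare Yorkie in tagged and untagged wing discs of the same stage, without auxin, using an antibody against Yorkie itself.
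2. Measure wild type, both single mutants and the double, each with and without the tag. Start with tagged warts flies and the untagged double.
3. Calculate the difference between warts and double-mutant wings within each background, estimating uncertainty from independent crosses.
4. Credit the candidate if untagged flies are rescued, and the tag if it rescues warts by itself. Report a joint effect if both are required.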